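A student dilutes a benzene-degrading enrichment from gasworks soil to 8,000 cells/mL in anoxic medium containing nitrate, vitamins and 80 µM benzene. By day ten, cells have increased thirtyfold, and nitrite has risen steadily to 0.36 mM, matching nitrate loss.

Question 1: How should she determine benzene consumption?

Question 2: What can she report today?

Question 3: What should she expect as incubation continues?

Answer 1: She should measure benzene by gas chromatography, alongside uninoculated, benzene-free and vitamin-free controls. In diluted communities, nondegraders can produce substantial nitrite first, so dividing by 10–15 misleads. Vitamins are their suspected food, which the controls help test.

Answer 2: She can report growth and nitrate reduction, with probably little or no benzene consumed.

Answer 3: If degradation starts, nitrite will probably accumulate more slowly and fall behind nitrate loss. She should confirm that benzene falls then, since even background-corrected nitrite can understate consumption severalfold.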